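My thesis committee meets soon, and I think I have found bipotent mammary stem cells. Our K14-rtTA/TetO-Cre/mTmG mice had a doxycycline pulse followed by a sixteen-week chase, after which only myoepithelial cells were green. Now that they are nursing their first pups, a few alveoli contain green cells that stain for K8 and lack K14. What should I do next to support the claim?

First, breed littermates of the same genotype that have never received doxycycline, and harvest them on the same day of their first lactation. Pregnancy can trigger this driver in luminal cells without induction, making leak your likeliest explanation. A brief burst of Cre leaves lasting GFP, so neither the long chase nor absent K14 excludes it.

Compare luminal clones per amount of epithelium, with animals as replicates. The leak is thinly documented, and this comparison measures it directly. Claim no basal ancestry unless the pulsed animals clearly exceed that background.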